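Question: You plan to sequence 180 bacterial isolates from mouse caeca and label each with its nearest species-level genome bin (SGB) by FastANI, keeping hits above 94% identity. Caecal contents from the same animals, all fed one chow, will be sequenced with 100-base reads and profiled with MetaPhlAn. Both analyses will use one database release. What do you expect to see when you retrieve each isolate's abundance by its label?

Model answer: The retrieval uses an address issued by one system to fetch a value stored by another. If the systems classify on different grounds, some addresses will lead to an empty slot or to the wrong occupant. Such errors are systematic, so more samples don't average them away.

In this experiment, whole-genome identity supplies the address, and marker genes decide where the abundance is stored. Most isolates will probably retrieve the right value. Some groups, however, may seem absent from the very mice that yielded them, or may carry another bin's abundance. Dropping the weak hits could further understate how much of the community has been cultured.

Among human gut isolates, the nearest SGB can differ from MetaPhlAn's call across an entire bin, despite a shared database. For mice this is a reasonable suspicion, of unknown frequency, and the 94% cutoff is only a working choice.

To settle it, test all 180 genomes, including those below the cutoff, since the collection is small. Generate 100-base reads from each at tenfold coverage, and run each set through the same MetaPhlAn version, database and settings as the caecal samples. A pure isolate should produce one dominant SGB. Tabulate this against the FastANI label, switch to the profiler's label wherever a bin uniformly disagrees, and decide mixed bins genome by genome. Give the weak hits their profiler labels, leaving out only those that neither method assigns, and then retrieve the abundances.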